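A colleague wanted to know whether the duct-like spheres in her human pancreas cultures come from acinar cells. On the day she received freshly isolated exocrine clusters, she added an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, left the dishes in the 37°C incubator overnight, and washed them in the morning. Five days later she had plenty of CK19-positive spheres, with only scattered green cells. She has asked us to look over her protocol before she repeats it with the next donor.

The step to change is the overnight incubation, which belongs at 4°C. At 37°C, acinar cells quickly turn duct-like, so the Amylase promoter fades while the vectors are still arriving. Many of her dark cells could be acinar descendants that never made Cre. Cold preserves acinar identity yet allows adenoviral transduction, and Cre is probably made on rewarming, before the promoter shuts down.

On isolation day, she should wash the clusters twice in PBS and resuspend them in cold, serum-free Advanced RPMI with antibiotics. She should add each virus at a multiplicity of infection of 100 and refrigerate for the whole night, since a few cold hours are unreliable. Next morning she should wash, add medium with 5% fetal bovine serum, and culture at 37°C for about five days before scoring GFP.

She can hope to label up to roughly three cells in ten. The evidence is thin, and spheres may give a different yield, so she should compare cold and warm nights within one donor. She should also confirm early that the label is confined to acinar cells.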